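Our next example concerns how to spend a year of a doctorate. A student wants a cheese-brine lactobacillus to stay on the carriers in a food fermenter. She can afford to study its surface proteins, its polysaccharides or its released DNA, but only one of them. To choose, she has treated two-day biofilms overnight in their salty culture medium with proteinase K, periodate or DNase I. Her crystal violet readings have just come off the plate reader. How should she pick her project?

She should look at the direction of each change before its size. The reading combines how much material stayed with how much dye that material bound. Protease and periodate can push it upward, possibly by opening up the layer without releasing it. If she read darker wells as better attachment, she could spend her year pursuing a staining effect.

For each reagent, she calculates R = (treated absorbance − its blank) / (buffer control absorbance − its blank) and tests in both directions. The control needs every ingredient of the buffer, especially any SDS, which can bind the dye.

Suppose only DNase gives an R below one. Then DNA is her best lead. It can be the scaffold at two days, and the enzyme can act in salty spent medium. Evidence for that pattern is sparse, however, and her strain may well depend on protein or sugar.

Before discarding either, she should check increases by confocal biovolume. Extra colour without extra volume suggests changed dye binding, whereas extra volume suggests growth or better retention. For an unchanged reading, she must confirm that the reagent was active.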